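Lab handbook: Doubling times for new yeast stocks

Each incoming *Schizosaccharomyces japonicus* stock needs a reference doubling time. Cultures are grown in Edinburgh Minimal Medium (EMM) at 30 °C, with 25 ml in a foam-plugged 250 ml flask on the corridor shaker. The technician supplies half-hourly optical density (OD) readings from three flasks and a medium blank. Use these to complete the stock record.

1. Check how the flasks were incubated, because this decides whether the medium needs testing. Without oxygen, this yeast can grow without added sterols, at roughly aerobic rates in EMM at 37 °C, but laboratories get inconsistent EMM results for unexplained reasons. Anaerobic users should therefore pilot EMM locally after an anaerobic preculture in it. These flasks are shaken in room air through foam plugs, so that concern does not apply.

2. Keep EMM and use the supplied readings. Aerobic cultures need no replacement medium or extra passage.

3. Subtract the blank and correct for any dilution, so that OD reflects the density of the culture.

4. Plot ln(OD) against time for each flask and select the straight section. Including the lag or plateau would make growth appear too slow.

5. Fit the slope μ and calculate ln(2)/μ, since each doubling raises ln(OD) by ln(2).

6. Enter the mean and spread of the three doubling times, along with medium, temperature and aeration. The reference value applies only to those conditions.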